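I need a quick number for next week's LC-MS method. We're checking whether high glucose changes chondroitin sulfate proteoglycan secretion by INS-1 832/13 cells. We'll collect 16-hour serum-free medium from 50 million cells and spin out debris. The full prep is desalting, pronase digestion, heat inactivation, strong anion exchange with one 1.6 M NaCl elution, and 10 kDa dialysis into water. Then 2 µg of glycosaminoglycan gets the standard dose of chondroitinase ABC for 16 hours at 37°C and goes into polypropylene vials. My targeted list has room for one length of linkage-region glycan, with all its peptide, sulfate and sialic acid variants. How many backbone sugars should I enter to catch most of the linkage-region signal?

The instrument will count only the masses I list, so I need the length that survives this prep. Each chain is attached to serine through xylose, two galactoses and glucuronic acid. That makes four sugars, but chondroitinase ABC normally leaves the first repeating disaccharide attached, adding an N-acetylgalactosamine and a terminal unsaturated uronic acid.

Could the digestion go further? To make each cut, the lyase has to seat a negatively charged stretch of chain in its binding cleft. The innermost bond is a poor substrate, so I don't expect much trimming to four. Stopping early worries me more, because other negatively charged polymers could get in the way of that binding. Would any be in the tube? Nucleic acids released into the medium would follow the glycosaminoglycans through desalting, anion exchange and dialysis, and I have nothing that digests them.

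I can't work out from charge alone whether they would matter over 16 hours, or how long a stub they would leave. Those are empirical points. With medium prepared this way, the inhibition tends to be substantial, and the commonest remnant is one disaccharide longer than the textbook product. Six becomes the sensible target only after a nuclease such as benzonase has been used ahead of the lyase.

My prep has no such step, so I'll enter eight backbone sugars with all the variants. Since contamination may vary, I'll first look at one aliquot untargeted to confirm that eight leads.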